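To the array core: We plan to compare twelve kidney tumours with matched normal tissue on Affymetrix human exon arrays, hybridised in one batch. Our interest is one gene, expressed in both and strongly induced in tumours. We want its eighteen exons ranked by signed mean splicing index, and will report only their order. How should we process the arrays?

Reply: Batch differences are the usual worry, but your arrays all run together.

Your index does measure each exon against a reference that is itself changing. Such corrections mislead when the reference responds more strongly than the signal and the remainder is read as biology. With PLIER for exons and IterPLIER for genes, the gene change tends to be exaggerated, so exons in induced genes look skipped.

That may well happen here. However, all eighteen exons have the same gene change subtracted, and an error shared by every entry cannot reorder a list. Our usual PLIER and IterPLIER processing will therefore serve. We will subtract the gene's log2 change from each exon's, sort the signed values, and send you the order.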